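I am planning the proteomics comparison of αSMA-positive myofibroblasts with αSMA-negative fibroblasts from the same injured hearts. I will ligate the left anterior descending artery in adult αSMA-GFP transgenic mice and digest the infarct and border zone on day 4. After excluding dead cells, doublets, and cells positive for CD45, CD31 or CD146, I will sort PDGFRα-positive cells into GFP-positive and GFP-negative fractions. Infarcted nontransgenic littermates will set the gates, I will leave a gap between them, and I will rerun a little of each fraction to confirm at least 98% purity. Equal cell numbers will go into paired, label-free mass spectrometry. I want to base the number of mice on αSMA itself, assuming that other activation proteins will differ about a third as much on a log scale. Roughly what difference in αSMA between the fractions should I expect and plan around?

The ratio will depend heavily on how much αSMA is in your GFP-negative cells. Smooth muscle cells and pericytes could distort it, but your CD146 exclusion and PDGFRα gate should remove most of them. Infarcted littermates account for injury-related autofluorescence, and the gap and rerun make sorting errors small. All of that establishes a clean separation by GFP, which reports a transgene's promoter activity and does not measure αSMA protein.

On day 4, fibroblast activation is widespread in the infarct and border zone, so your negative cells come from tissue where many fibroblasts are making αSMA. Some will have activated too recently to accumulate fluorescent GFP, and others may express the endogenous gene while the transgene stays weak or silent. They would pass the purity check perfectly. Digestion may narrow the contrast further if the most contractile, firmly embedded myofibroblasts are released poorly.

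Suppose activated cells contain ten times as much αSMA as resting ones. If a third of your negative fraction is activated, its average is four units against ten, giving a 2.5-fold difference. If half is, the difference falls to 1.8-fold. Those proportions are illustrative, but nothing in your controls excludes them. Peptides shared with other actins could compress the measured ratio again, so only the few distinguishing peptides can give a trustworthy value.

This matters greatly for mouse numbers. An eightfold αSMA difference would put your other proteins at twofold, whereas a twofold difference puts them at only 1.26-fold. Assuming a standard deviation of 0.4 for paired log2 differences, 80% power at the 5% level takes about four mice in the first case and fourteen in the second, before correcting for multiple testing.

I would plan around a twofold difference. I am fairly confident that it will be modest, though anything from 1.5-fold to fourfold would not surprise me. Before fixing the cohort size, sort two or three pilot hearts and measure αSMA in both fractions with an isoform-specific antibody.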